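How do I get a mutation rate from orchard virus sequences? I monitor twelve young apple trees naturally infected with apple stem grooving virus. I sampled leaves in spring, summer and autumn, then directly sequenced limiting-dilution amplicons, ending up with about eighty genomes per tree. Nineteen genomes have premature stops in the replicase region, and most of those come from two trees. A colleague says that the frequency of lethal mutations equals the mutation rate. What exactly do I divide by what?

A stop reaches your sample either as a new copying error or as a copy of an older one. Defective genomes can persist, probably by borrowing proteins from intact genomes in the same cell. Your colleague's rule holds only for new errors, so nineteen may be too many, particularly in those two trees.

Start by checking for editing or other hotspots, looking for one substitution type in a favoured context or the same stop in many trees. Analyse such sites separately, combining their repeats only if there is evidence of shared ancestry.

For the rest, compare genomes with their founder lineage's consensus and pool the seasons within each tree. Count each combination of position and substitution once, since independent matches are negligible among eighty genomes. Matches in different trees or clearly different lineages count separately. Call the total N.

Next, add up the possible stop-creating substitutions across all genomes, identical ones included, to get T. Report 3N/T with an exact Poisson interval, alongside the uncombined figure. It probably still errs high, because lone stops can be inherited or come from reverse transcription. I cannot say how often stops persist in your virus, but recurrence across seasons with shared linked mutations would support it.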